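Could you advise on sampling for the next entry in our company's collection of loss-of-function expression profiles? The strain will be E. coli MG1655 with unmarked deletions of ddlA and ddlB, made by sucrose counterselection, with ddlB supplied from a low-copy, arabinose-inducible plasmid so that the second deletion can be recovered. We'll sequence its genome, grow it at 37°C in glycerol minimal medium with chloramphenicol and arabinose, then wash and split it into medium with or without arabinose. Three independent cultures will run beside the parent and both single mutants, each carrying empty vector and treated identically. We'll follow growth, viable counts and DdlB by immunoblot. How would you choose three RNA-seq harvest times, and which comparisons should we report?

Your harvest times depend mainly on how much spare DdlB the cells carry. Removing arabinose stops new synthesis fairly quickly, but the existing enzyme will probably disappear mostly by dilution. With a doubling time near 90 minutes in glycerol, a tenfold excess would last five hours and a hundredfold excess ten. I cannot predict the excess, even from a low-copy plasmid. A culture started at an OD600 of 0.05 reaches 1.6 in only five doublings, so it could leave exponential growth before the ligase becomes limiting, giving you a misleadingly mild or stationary-phase profile.

Once D-Ala-D-Ala does run short, events should move much faster, because wall precursor pools are small relative to their consumption. Lysis could follow within a generation, and a late sample would then represent survivors and damaged cells.

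MG1655 also consumes arabinose, so withdrawal changes its carbon supply, but your identically treated parent measures that response. The ddlB single mutant should reveal any effect of the deletion on the neighboring ftsQAZ genes, while genome sequencing and empty vectors cover pre-existing suppressors and chloramphenicol exposure. None of these needs another control.

I would run one pilot with your planned growth, viability and immunoblot measurements, and in both pilot and experiment keep all cultures below an OD600 of about 0.3 by dilution into matching prewarmed medium. Harvest when DdlB has fallen substantially but growth is normal, when growth first departs from the induced culture, and about half a doubling later, moving that last point earlier if viable counts are already falling. Collect the controls at the same times. Report the double mutant without versus with arabinose at each point, and make the primary profile that contrast minus the same contrast in the parent. Give each single mutant and the induced double mutant against the parent as supporting comparisons.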